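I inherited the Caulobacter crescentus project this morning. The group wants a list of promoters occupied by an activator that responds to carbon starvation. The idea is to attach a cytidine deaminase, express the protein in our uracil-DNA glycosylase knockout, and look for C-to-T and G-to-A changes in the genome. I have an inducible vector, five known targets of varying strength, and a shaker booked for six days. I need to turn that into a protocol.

The natural first move is to induce for all six days and sequence at the end, trusting that permanent edits can only accumulate. But the cells carrying them have to keep up with their neighbors. Editing can crest after about a day and then slide at every promoter, even with fresh inducer and small dilutions. Selection is the likely cause, although it is unproven: a harmless edit loses ground if it shares a genome with costly ones. Harvest time is therefore the thing I most need to measure.

First, I will put a highly active deaminase on the end farthest from the DNA-binding domain, with a short linker. The other orientation or a long linker can cost me the signal.

Second, I will induce three independent cultures at an OD600 near 1.0 and dilute them fivefold into fresh inducer every 12 hours. That gives about 2.3 generations per passage, enough to fix edits with limited competition.

Third, I will bank pellets at 12, 24, 36, 48 and 72 hours and read all five promoters by Sanger sequencing, tracking each one's most edited base. The peak decides which pellets go forward. A general decline would not by itself mean that my construct had failed. My fallback is 24 hours, but that figure may not carry over to Caulobacter.

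Fourth, I will sequence the three genomic samples to about 100-fold coverage and retain shared variants. I will remove anything in the parent, empty-vector or deaminase-only controls, and doubt sites that also appear with unrelated regulators.

Finally, I will look for a motif within 100 bases on either side of promoter edits and test new candidates in binding assays, allowing that up to about half may fail. I will not rank affinity by editing frequency or call an unedited promoter unbound.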